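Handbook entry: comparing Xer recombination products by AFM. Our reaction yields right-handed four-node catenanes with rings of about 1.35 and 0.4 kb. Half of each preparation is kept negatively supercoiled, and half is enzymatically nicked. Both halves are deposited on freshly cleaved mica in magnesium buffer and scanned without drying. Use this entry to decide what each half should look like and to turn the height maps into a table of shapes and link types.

1. **Begin with unlinked plasmids, nicked and supercoiled, in the same buffer.** Count their self-crossings. A closed ring conserves ΔLk = ΔTw + Wr, but adsorption can move the deficit into twist, so expect Mg²⁺ deposition to remove most plectonemic crossings. Mg²⁺ makes tracing easier, whereas Ni²⁺ preserves more writhe.

2. **If few plectonemes remain, predict more clusters in the nicked half.** This step decides the interpretation. A right-handed link induces positive writhe in the large ring, and a nicked ring easily forms a positive loop with the small ring around it. Negative supercoiling works against that loop. Equating open with relaxed would therefore swap the two samples.

3. **Tabulate shapes before rejecting anything.** Count the crossing regions and the branches leaving each, then assign open, taut, bow-tie, clustered or unclassified. Several crossings can merge into one region, so keeping only traceable molecules would undercount clusters.

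4. **Trace molecules whose crossings are separate.** Use 0.5–1 nm pixels and require contour lengths within about 7% of expectation, which guards against fragments and wrong paths.

5. **Assign each crossing from height profiles along both duplexes.** The duplex with the greater full width at half maximum lies on top. Reliability is 1 − (smaller width / larger width). Distrust values under about 0.26, and recalibrate that threshold on hand-labeled crossings.

6. **Flip the weakest assignment and see whether the link type changes.** Errors compound. With accuracy p per crossing, all n are right with probability about pⁿ, so roughly 80% accuracy leaves fewer than half of four-crossing molecules wholly correct.

7. **Recheck the prediction for any new construct or surface.** It rests on one geometry with Mg²⁺, and the loop mechanism lacks independent confirmation. For left-handed links, much larger rings or stronger adsorption, establish the direction with gel-verified standards.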